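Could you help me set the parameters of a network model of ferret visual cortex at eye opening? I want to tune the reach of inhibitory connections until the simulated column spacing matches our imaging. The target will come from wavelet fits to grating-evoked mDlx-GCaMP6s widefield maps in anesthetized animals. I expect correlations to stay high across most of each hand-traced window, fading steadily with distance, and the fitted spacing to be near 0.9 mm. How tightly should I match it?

The steady fading you expect is the signature of widespread correlation, whereas columns give repeating patches and a clearly nonlinear curve. A wavelet fit reports a spacing in both cases, and gives approximately 0.9 mm even for a completely even map. You could thus tune your connections to a length that the cortex never supplied.

Before any simulation, make a dummy map for each ferret by assigning one correlation value to its entire traced window. Use the same seeds, wavelets and averaging as for the recording, and verify that any mean removal does not erase the dummy. Compare the two sets of wavelengths, paired by ferret, and keep both along with a confidence interval for their difference. Look for patches with a generous passband, such as 0.05–3.2 mm, as narrow bands can create them.

Spacing is a fair target only for patchy maps that differ from their dummies. For the maps you describe, leave it out of the objective, state that it could not be determined, and fit the model to the measured correlation-versus-distance curve.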